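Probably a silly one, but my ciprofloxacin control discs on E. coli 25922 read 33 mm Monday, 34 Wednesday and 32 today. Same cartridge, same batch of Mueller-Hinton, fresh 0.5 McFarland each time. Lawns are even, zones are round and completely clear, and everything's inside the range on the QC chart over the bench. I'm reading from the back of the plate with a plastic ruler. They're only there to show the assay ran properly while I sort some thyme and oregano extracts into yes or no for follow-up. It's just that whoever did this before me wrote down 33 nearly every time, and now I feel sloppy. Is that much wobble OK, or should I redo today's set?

That much wobble is fine, and there's no need to redo today's set. Readings of 32, 33 and 34 mm are ordinary variation for disc diffusion, where small differences in inoculum, agar depth and judging the edge easily add up to a millimetre. With even lawns, clean zones and everything in range, your control has shown that the assay ran properly.

You aren't being sloppy, either. Your average is exactly your predecessor's 33, and people who expect a number tend to settle borderline readings in its favour. Keep writing down what you see, and carry on with the ruler on the back of the plate, which is a standard way to read them.

For future runs, I'd only look into it if:

- A control falls outside the range on the chart.
- Readings drift steadily in one direction over several runs.
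- The lawn is patchy or colonies appear inside the zone.

Go ahead and sort your thyme and oregano extracts using today's results. If one lands within a millimetre or two of your cutoff, put it in the yes pile and let the follow-up decide.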